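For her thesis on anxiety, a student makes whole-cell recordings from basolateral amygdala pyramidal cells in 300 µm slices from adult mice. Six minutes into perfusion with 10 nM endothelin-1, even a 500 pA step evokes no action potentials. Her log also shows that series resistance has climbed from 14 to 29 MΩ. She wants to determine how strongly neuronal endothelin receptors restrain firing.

1. How does a recording like this come about?

Cut slices still contain vessels that can contract, and endothelin-1 makes them do so at 1 nM and above. The recording then degrades, probably through tissue motion, and action potentials disappear. Her doubled series resistance fits that explanation, so the silence cannot measure neuronal receptor action.

2. Would vehicle or a receptor blocker resolve the doubt?

Neither would. Vehicle leaves vessels relaxed, and blockers reach vascular as well as neuronal receptors. Both groups could keep firing even if the whole effect were an artifact.

3. What should she do, and what should she expect?

She should drop fiftyfold to 200 pM in fresh slices. Because little evidence defines the boundary, she must confirm that a large vessel near the cell keeps its width and that series resistance stays within 15% of baseline for 30 minutes, reducing the dose otherwise. Using 500 ms steps from 0 to 500 pA, she should expect fewer spikes and a higher threshold current than with time-matched vehicle, while strong steps still evoke firing.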